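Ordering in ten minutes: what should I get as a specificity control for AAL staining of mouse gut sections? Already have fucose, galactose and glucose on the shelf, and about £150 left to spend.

You probably don't need to order anything, provided your fucose is L-fucose. Check the label now, and if it is D-fucose, buy a gram or more of the L form, which should be well within budget. Competition with L-fucose is the standard specificity control for AAL.

Preincubate the lectin at its working concentration with 100 mM L-fucose (16.4 mg/mL) for 30 to 60 minutes at room temperature, then apply that mixture to the section with the sugar still present. On adjacent sections, run AAL alone and AAL with 100 mM galactose or glucose (18 mg/mL). Fucose should remove nearly all the staining and the other sugar should leave it unchanged, showing that the block is specific. Include a section without lectin to reveal autofluorescence or detection background, and image everything with identical settings.

Goblet cell mucus is rich in fucose and can be hard to block completely. If signal remains there, go to 200 mM fucose, include it in the first washes and titrate the lectin down. Around 2 to 5 µg/mL AAL is a sensible starting range.

The one purchase I'd consider is an avidin/biotin blocking kit, if your AAL is biotinylated and you don't already have one, because gut can give endogenous biotin background. With directly labelled AAL you can skip it. UEA I is useful if you also want to ask about alpha-1,2-linked fucose specifically, but it doesn't replace the competition control. I wouldn't rush into buying a fucosidase, as linkage preferences and incomplete digestion make the result harder to interpret.

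If the bottle says L and your detection is covered, keep the £150.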